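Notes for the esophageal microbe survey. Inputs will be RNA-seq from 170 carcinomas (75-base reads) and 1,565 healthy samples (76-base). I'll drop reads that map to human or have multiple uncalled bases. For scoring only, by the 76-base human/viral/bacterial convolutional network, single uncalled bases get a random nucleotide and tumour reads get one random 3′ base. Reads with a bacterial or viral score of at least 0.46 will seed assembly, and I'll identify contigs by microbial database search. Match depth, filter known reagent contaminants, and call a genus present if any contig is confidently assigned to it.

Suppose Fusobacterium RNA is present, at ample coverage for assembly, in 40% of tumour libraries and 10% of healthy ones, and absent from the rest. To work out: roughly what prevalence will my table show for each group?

The table should show Fusobacterium in about 40% of tumours (roughly 68 of 170) and 10% of healthy samples (roughly 157 of 1,565).

Only tumour reads are padded, so could that bias detection? One random terminal base in 76 may nudge borderline reads across the 0.46 threshold, but losing a positive library would require essentially all its Fusobacterium reads to fail. Ample coverage provides many seeds, and one confident contig is enough. The random bases are used only for scoring, so they cannot enter contigs or create a database match in a negative library. The same applies to substituted uncalled bases. The fourfold difference in prevalence should come through intact.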